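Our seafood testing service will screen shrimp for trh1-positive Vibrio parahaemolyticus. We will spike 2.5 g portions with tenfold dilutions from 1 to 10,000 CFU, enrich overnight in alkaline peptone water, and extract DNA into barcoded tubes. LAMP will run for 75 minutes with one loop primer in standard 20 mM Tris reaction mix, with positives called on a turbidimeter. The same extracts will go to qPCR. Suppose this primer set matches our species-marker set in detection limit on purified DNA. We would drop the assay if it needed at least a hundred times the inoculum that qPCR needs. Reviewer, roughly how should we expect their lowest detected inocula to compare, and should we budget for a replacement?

What you will record is the smallest spike that gives a positive result, but neither instrument sees that spike directly. Each sees DNA from whatever grew overnight. Vibrio parahaemolyticus multiplies quickly in alkaline peptone water, so even a few viable cells should reach millions per millilitre or more. An ordinary extraction then delivers thousands of target copies per reaction. If LAMP needs a hundred copies and qPCR needs ten, both will be positive.

Could anything use up that margin? The shrimp's own bacteria may limit growth, but they would have to hold your strain in the narrow range where qPCR succeeds and LAMP fails, across two successive spike levels, to trigger your rejection rule. That is unlikely after overnight enrichment. Shrimp extracts can also carry inhibitors, but both methods receive the same extract, and LAMP generally tolerates them at least as well.

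Next comes the step from DNA to signal. Having one loop primer instead of two slows amplification, but 75 minutes is generous, and matching the species-marker set on purified DNA argues against a seriously weak design. The 20 mM Tris would matter for a colour readout that depends on a pH change. Your turbidimeter detects magnesium pyrophosphate, which forms normally in this buffer.

Finally, a nominal 1 CFU spike contains no cells about 37 percent of the time. Some of those portions will therefore be negative, but they will be negative by both methods, so this does not separate them.

Expect the same lowest detected inoculum for LAMP and qPCR, probably 1 to 10 CFU per portion, with an occasional difference of one tenfold step. I am quite confident you will not see a hundredfold gap. Run the comparison as planned, and do not budget for a replacement.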